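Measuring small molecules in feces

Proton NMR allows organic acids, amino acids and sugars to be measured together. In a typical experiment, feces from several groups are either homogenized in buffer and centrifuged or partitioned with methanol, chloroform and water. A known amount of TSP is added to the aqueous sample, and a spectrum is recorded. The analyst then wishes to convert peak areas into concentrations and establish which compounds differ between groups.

An area represents concentration only after any underlying signal has been removed:

Measured integral = true peak area + mean background height × window width.

Both preparations can leave a broad envelope at 1–5 ppm, probably from macromolecules, and solvent extraction can worsen it. It coexists with sharp lines, survives linear baseline correction and varies between specimens, so direct integration can produce both overestimates and false group differences.

Begin by magnifying this region in an equally scaled overlay and comparing the heights between peaks across groups. Level, coincident baselines require no treatment.

Where the traces fan out, the preferred remedy is ultrafiltration of fecal water. Wash the glycerol from 3 kDa filters with ten rinses, load the samples, and centrifuge for 30 minutes at 14,000 × g and 4 °C.

When only some samples can be filtered, use matched aliquots from every group to calibrate local-minimum subtraction. Divide a search width W by the spacing in hertz per point to obtain n. Transform each phased, unfiltered spectrum by z(i) = y(i) − min[y(i−n), …, y(i+n)], then deduct the average of the signal-free first sixteenth of z throughout. A width of 175 Hz suits rat material at 700 MHz but may transfer poorly. Too narrow a search erodes peaks, while too wide a search spares background. Adopt for all groups the width that best reproduces the filtered baselines, discard the enlarged water region, and quantify again.

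The fanning should now be gone, and the difference between raw and corrected areas estimates the bias. A credible group effect holds at adjacent widths and in the filtered aliquots.

Preparations must not be mixed within a comparison, because their losses differ. Subtraction neither restores lost metabolites nor repairs protein-broadened TSP. It improves baseline consistency, but its accuracy is unproven, so key values require standard addition.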